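No signal, so no polymer: that is the tempting reading when enzymes find no sulfated mannan in concentrated diatom medium. Yet this sugar polymer can be present, and becomes detectable after further purification. Other polymers concentrated with it possibly block the enzymes. A blank can therefore reflect a disabled test.

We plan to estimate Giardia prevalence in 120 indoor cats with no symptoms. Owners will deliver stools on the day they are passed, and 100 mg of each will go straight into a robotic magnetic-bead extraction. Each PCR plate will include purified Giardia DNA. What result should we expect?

Both procedures collect a target from a complex mixture and then rely on an enzyme to report it. Whatever is collected alongside can hinder that enzyme.

- Cat feces correspond to the culture medium.
- Bead extraction corresponds to concentration.
- Fecal inhibitors correspond to the suspected polymers.
- A missed infection corresponds to the overlooked mannan.

Expect prevalence to come out too low, even with flawless plate controls.

Learn the remedy separately, because the analogy cannot supply it. Direct extraction can leave almost all cat samples inhibited, and a wash before lysis shortens the delay by three to four cycles. Working in a hood, mix 100 mg with 1 mL of 2:1 chloroform:methanol, centrifuge, discard the liquids, and extract the solids after drying at 40°C. The DNA mostly stays with them. Check each extract with added control DNA, and dilute or repurify inhibited ones before calling them negative.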